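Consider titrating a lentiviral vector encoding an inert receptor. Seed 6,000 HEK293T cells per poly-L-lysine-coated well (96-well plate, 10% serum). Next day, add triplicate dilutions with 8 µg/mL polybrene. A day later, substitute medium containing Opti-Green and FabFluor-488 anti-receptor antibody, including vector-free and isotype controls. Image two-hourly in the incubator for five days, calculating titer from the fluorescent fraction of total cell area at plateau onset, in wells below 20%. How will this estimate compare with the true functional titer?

A HEK293T cell in this assay attaches overnight and meets the vector while sparse and dividing. Entry takes hours, and reverse transcription and integration occupy roughly the next day. Polybrene and free vector are then removed, with poly-L-lysine holding the cell in place during the exchange. As receptor reaches the surface, labelled antibody binds it, and continued exposure labels new receptor and daughter cells. Since the receptor is inert, positive and negative cells should grow and spread alike. Their area ratio should therefore level off roughly two to three days after transduction.

Dead cells could bind antibody nonspecifically or inflate total area. To distort a 10–15% reading substantially, however, falsely stained material would have to cover several percent of the cell area. These cells have fresh medium, a harmless transgene and a low vector dose, and they stay in the incubator. Little death is expected by then, and the vector-free and isotype wells would reveal such staining.

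Crowding comes later. With roughly daily doubling, 6,000 cells approach confluence around four to five days after seeding, after which piling up and medium exhaustion weaken the link between area and number. Reading at plateau onset largely avoids this period.

Division also matters at the start, because a provirus integrating after its site has replicated passes to only one daughter. This lowers the positive fraction relative to the number of successful entries, but it applies equally to conventional functional titration. Multiple hits add only about a 10% underestimate at 20% positive.

The estimate should therefore be close to the functional titer under these conditions, perhaps slightly low, and probably within about twofold of a matched flow cytometry value. It is best calculated as the cell number at vector addition, multiplied by −ln(1 − positive fraction) and the dilution factor, divided by inoculum volume.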